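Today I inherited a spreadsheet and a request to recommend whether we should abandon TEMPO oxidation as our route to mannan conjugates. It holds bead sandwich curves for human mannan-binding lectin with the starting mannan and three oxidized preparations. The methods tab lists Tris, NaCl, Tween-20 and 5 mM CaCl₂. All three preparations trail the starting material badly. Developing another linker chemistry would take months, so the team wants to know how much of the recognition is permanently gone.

Every curve was collected at 5 mM calcium, which can overstate carboxylated mannan's deficit with this lectin despite a huge excess over carboxylate. My recommendation must wait for dilution curves of all four materials at 5, 30 and 100 mM, each maintained throughout the assay. Higher calcium may win back some signal, though probably not all. I'll track oxidized-to-native concentration ratios at matching unsaturated, blank-corrected signals, and take their plateau as the loss calcium cannot reverse. For performance in the body, I'll also need measurements near 1.2 mM free calcium.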